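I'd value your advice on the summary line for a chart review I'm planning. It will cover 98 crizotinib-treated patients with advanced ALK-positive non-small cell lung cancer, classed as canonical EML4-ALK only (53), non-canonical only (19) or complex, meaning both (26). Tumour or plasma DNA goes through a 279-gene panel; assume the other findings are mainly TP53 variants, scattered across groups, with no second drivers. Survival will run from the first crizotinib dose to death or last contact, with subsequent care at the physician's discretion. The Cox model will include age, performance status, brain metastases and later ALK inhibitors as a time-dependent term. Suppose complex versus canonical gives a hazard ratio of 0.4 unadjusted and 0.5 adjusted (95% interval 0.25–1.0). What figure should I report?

The choice depends on what separates the groups besides fusion pattern. A second driver, such as mutant EGFR, could give one group an additional effective treatment. To halve mortality, it would need to be common and concentrated among the complex cases. The panel is assumed to show no second drivers, and such combinations are rare in ALK-positive disease, so this explanation fails. TP53 variants carry prognostic weight, but being scattered across groups, they are unlikely to move the ratio much.

Subsequent care is the more plausible difference, since later ALK inhibitors substantially extend survival. The time-dependent term addresses this without crediting those drugs with survival accrued before they began. Because that treatment follows progression, adjusting for it could absorb some of a real fusion effect, so the result is an association conditional on later therapy. All the adjustments together move the estimate only from 0.4 to 0.5, which is small relative to the interval and leaves the direction intact.

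The figure to report is the adjusted hazard ratio of 0.5, with the unadjusted value as context. A suitable line is: "Complex ALK fusions (n = 26) were associated with lower mortality than canonical EML4-ALK alone (n = 53), with a hazard ratio of 0.5 (95% CI 0.25–1.0; unadjusted 0.4) after adjustment for age, performance status, brain metastases and subsequent ALK inhibitors." Because the interval reaches 1.0, the finding is suggestive, and compatible with anything from a large advantage to none.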